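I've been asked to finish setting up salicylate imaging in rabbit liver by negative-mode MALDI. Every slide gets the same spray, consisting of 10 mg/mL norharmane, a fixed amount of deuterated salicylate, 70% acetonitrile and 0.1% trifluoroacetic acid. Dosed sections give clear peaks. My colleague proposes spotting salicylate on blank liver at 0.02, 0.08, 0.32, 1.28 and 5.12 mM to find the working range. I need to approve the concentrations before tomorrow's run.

Could fourfold steps hide anything important? They can when the variable is peracetic acid in the norharmane spray. That additive changes crystal size and evenness, helping near 5 mM but hurting by 10 mM, so it calls for close spacing and microscopy.

Our spray contains no peracetic acid, though, and its composition is identical on every slide. The series varies the analyte. I expect more salicylate to give more signal until the response flattens, so there is no narrow additive optimum to step over. A geometric series is an efficient way to cover an unknown range, and I'll approve it as written.

I'll put equal volumes of each standard on blank liver in triplicate, include a solvent blank, let the spots dry and spray as usual. Then I'll plot the ratio of m/z 137.02 to the deuterated peak against the amount deposited per area. I'll use the range that stands clear of the blank and responds linearly, and check that the dosed sections fall within it.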